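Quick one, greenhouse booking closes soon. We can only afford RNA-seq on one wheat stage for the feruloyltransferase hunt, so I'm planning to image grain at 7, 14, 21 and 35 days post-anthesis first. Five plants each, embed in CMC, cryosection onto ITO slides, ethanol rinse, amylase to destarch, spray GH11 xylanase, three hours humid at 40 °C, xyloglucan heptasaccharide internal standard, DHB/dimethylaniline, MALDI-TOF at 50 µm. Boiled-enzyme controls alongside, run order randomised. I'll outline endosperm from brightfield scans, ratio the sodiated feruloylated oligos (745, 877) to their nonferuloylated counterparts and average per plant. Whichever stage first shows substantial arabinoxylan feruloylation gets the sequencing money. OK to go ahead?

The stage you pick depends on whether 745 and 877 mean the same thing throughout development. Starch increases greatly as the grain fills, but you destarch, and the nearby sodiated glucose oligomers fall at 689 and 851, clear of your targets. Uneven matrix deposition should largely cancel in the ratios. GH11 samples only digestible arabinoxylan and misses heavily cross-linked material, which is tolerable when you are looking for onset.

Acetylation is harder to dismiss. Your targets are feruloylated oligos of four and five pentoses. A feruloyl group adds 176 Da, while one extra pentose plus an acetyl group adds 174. That puts monoacetylated chains of five and six pentoses at 743 and 875, with their M+2 isotopes about 0.01 Da from your targets. Separating them needs resolving power near 70,000, beyond routine TOF imaging. Each isotope peak is roughly a tenth of its parent, so an acetylated signal ten times stronger than the feruloylated one would double your reading.

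Would that error be equal at every stage? It is unlikely to be. Newly deposited arabinoxylan may be heavily acetylated just when ferulate is scarcest, and an ethanol rinse leaves those esters intact. You could see apparent feruloylation at seven days and sequence too early. Boiled-enzyme controls would look clean, because both kinds of oligo need xylanase for release, and the internal standard cannot correct an overlap. Alkali would strip ferulate along with acetate, so the removal has to be enzymatic.

Book the greenhouse, but add acetylxylan esterase to the xylanase at all four stages, using one that spares ferulate on a feruloylated standard. Raise the dose on seven-day sections until 743 and 875 disappear, then choose the stage from what remains at 745 and 877.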